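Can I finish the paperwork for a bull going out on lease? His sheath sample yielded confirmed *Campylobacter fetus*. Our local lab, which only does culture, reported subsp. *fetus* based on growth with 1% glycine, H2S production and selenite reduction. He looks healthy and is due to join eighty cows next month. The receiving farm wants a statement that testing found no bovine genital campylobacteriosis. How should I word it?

Hold off on signing, because those results also fit subsp. *venerealis* biovar intermedius, which causes that very disease. It can grow in up to 1.1% glycine and is positive in both other tests. Have the report amended to "*C. fetus*, subspecies undetermined; *venerealis* not excluded," and keep him from breeding meanwhile.

Since certification is at stake, send the isolate for genetic typing, including ISCfe1, a marker of *venerealis*.

While you wait, your lab can plate a McFarland 1 suspension in duplicate on 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, calculated on the final volume with blood. The plates need about three days at 36–37°C in a microaerobic atmosphere. **Only clear growth above 1.1% supports subsp. *fetus*.** With his isolate's other reactions, growth stopping at 1.0 or 1.1% means presumptive intermedius.

That threshold is not widely validated, so the lab should run genetically typed *fetus*, classical *venerealis* and intermedius alongside. All should grow on plain plates, and only *fetus* past 1.1%. Base your statement on the genetic result.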